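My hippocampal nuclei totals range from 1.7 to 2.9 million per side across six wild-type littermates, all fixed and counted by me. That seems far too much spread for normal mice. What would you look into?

That is more than I'd expect from littermates, and I'd suspect the dissection first. Plot each total against tissue weight, then check these in order.

- If totals track weight, your boundaries probably vary. Treat the subiculum and fimbria consistently, recover the whole ventral tip, and photograph each dissection.
- If nuclei per milligram vary, look for incomplete grinding, especially clumps of dentate granule cells. Grind until these disperse, pool the rinses and measure the final volume.
- If four fresh aliquots differ by more than about 15%, mix immediately before each loading and count at least 400 nuclei.

Recounting your highest and lowest tubes blind is the quickest start. If you have the opposite sides, process those too, since close agreement within each mouse would point to real differences or fixation.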